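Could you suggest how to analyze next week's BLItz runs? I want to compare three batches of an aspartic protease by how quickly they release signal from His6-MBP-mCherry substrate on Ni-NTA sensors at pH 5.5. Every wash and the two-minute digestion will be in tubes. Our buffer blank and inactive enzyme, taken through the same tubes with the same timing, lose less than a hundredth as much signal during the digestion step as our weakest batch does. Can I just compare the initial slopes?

Yes, fit the initial digestion slopes and rank the batches, keeping your tubes. Substrate washing off can pass for cleavage with these fusions on Ni-NTA near pH 5.5, where signal falls during a first tube wash. That matters when drift is appreciable during the reaction, or when the first wash is used as background. Your controls share the reaction's vessel and timing, and their loss is negligible beside even the weakest batch. Load each sensor alike, run those controls alongside as usual, and go ahead with the all-tube comparison.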